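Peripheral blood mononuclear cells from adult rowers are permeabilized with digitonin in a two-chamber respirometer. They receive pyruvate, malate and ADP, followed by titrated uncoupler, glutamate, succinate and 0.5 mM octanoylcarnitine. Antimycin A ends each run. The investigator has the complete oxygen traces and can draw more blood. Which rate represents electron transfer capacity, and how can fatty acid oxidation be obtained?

Each reading is mitochondrial respiration plus a residual rate, R, measured after antimycin. Call the uncoupled reading just before octanoylcarnitine B and the reading just after it A. Capacity on the preceding substrates is then E = B − R.

If extra fuel could only help, A would be at least B. However, octanoylcarnitine can inhibit uncoupled respiration in these cells. For a fractional loss f,

A − R = E(1 − f), so f = 1 − (A − R)/(B − R).

Thus the last fuelled plateau falls short by fE. Report B − R, and omit octanoylcarnitine from future capacity runs. Because the evidence is limited to example traces, f has no established value. Estimate it alongside a vehicle injection to distinguish drift.

It also follows that A − B = −fE, which describes a net loss and cannot give fatty acid oxidation capacity. That requires a baseline with little competing fuel. In a parallel, coupled chamber, record L with ADP and 0.1 mM malate. Add octanoylcarnitine, then cytochrome c, and record C. Fatty acid oxidation equals C − L, with R cancelling.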